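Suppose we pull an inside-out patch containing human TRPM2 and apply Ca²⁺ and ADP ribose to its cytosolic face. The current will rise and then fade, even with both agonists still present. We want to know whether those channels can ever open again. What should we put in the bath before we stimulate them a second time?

Ordinary EGTA leaves them inactivated, probably because they cling to Ca²⁺ even at 1 nM. Yet ligand-free, Mg²⁺-free 10 mM CDTA can revive some current, though the evidence is only an example recording, without numbers. So wash separate patches for equal times, all without Mg²⁺, in EGTA, CDTA loaded to 1 nM free Ca²⁺, or plain CDTA, and then retest. Revived channels apparently inactivate much faster, so don't consider them normal. Withhold the verdict "intrinsically irreversible" until you have compared these washes, and favor Ca²⁺ trapping if only plain CDTA works.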